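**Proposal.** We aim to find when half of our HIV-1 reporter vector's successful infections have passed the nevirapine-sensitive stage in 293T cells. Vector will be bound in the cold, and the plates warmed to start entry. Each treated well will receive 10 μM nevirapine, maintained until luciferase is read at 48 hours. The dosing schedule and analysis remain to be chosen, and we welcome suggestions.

**Review.** Using an inhibitor to mark time requires the cells to follow the treatment schedule closely, which can fail when activity is supposed to return. With nevirapine, four hours at this dose leaves cDNA synthesis sluggish even in fresh medium. The reason is unknown, but it makes washout an unreliable starting signal unless recovery has been measured.

That error needs a removal step, and here the drug stays until readout. Warming starts the clock, and no stalled particle is asked to resume.

Use a standard time-of-addition series. Dose separate wells at 0, 1, 2, 4, 6, 8, 12 and 24 hours, express luciferase relative to vehicle controls, and read off the midpoint of the rise. No recovery experiment is needed.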